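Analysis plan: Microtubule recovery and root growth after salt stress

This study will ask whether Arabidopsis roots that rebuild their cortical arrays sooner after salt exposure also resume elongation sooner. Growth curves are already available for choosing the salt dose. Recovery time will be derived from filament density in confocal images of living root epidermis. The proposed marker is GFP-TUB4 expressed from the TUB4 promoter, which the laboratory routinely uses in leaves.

The marker will first be rebuilt as native-promoter GFP-TUB4(T166A). The wild-type fusion remains cytosolic in roots regardless of line, which would mimic salt-induced disassembly and conceal recovery. Substituting alanine for tubulin's threonine 166 gives strong root labelling.

We will screen unstressed roots from approximately ten lines, verify filaments by immunostaining, and calculate density as crossings divided by transect length. Since normal growth is supported only qualitatively and normal dynamics are unestablished, we will check growth against untransformed plants and recovery timing against an independent marker.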